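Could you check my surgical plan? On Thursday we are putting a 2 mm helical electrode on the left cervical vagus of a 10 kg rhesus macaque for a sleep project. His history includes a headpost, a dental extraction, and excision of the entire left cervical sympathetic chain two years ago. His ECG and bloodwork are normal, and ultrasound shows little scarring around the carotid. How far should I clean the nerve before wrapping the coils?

Most surgeons would free about 3 cm of vagus and cuff it with the epineurium intact, and you should do just that. Opening this layer is warranted when a macaque's sympathetic trunk has merged with the vagus, since cuffing both can speed the heart. Your animal's left chain has been removed, so there is no trunk to separate, and deeper dissection would only endanger fascicles. Seat both contacts, then the anchor. Before closing, check impedance and confirm that 30-second trains slow spontaneous breathing under propofol, expecting little cardiac change.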